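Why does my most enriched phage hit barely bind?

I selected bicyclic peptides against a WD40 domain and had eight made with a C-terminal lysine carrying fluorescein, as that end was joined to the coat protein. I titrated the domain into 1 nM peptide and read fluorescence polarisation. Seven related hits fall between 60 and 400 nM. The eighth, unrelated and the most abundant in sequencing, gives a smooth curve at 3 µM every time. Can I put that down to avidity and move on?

Not yet. Avidity is plausible, but you have only shown that one conjugate is weak. Fluorescein and its linker are chemically unlike a coat protein, so the fusion end is not automatically safe. The penalty can reach a hundredfold or more, although the evidence is too thin to say how commonly.

The most useful purchase is the unlabelled peptide, along with unlabelled versions of its rivals. Measure them by surface plasmon resonance (SPR), or by competition. Your weak conjugate can be the tracer for its own family: use enough protein to bind 50–80% of it, and fit the full competitive equilibrium with its measured Kd. If the result sits near the protein concentration, you need SPR to resolve it.

Also try an otherwise identical N-terminal conjugate. Fit anisotropy to the bound fraction f = [S − √(S² − 4RL)]/(2L), where R is total protein, L is total tracer and S = R + L + Kd. Neither end is reliably better, so keep a tracer that matches the unlabelled Kd within a few-fold.

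Move on if the unlabelled peptide is weak too.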